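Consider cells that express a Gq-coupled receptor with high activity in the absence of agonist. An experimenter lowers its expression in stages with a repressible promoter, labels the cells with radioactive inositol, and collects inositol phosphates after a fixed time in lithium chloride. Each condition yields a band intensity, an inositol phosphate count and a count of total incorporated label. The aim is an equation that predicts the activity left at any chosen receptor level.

Begin with the source of the counts. Receptors activate G protein, which stimulates phospholipase C to cleave labeled lipid. Each component is finite, so once one becomes limiting, extra receptor adds little. Proportional scaling ignores this ceiling.

Let Y be inositol phosphate counts divided by total incorporated label, which removes differences in labeling. Let R be receptor protein relative to untreated cells. A simple saturating description is

Y = B + AR/(R + K),

where B is background, A is the plateau above background, and K is the expression giving half that plateau.

Untreated cells have R = 1, so their net signal is A/(1 + K). Dividing any other net signal by this cancels A and gives the remaining fraction:

S = (Y − B)/(Y untreated − B) = R(1 + K)/(R + K).

The size of K matters most. When K is much greater than 1, S approaches R, as may happen with weak activity or low starting expression. For US28, a reasonable starting value is 0.1. Then R = 0.1 gives S = 0.55, so **a tenfold loss of protein leaves about half the signal**. Receptor too scarce to see on a blot can likewise remain active.

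To apply the equation, obtain each term as follows.

1. Spread R widely. In Tet-off cells, use zero and 1–1000 pg/ml doxycycline, filling in where expression falls fastest.
2. Determine R alongside signaling, using serially diluted lysate and several exposures to establish the detection limit.
3. Obtain B from receptor-negative cells. Using fully repressed cells could subtract real signaling from leaky expression.
4. Plot S against R, fit K, and examine the low end before interpolating.
5. Check that a null or coupling-defective control abolishes the residual activity, and vary the time in lithium to detect substrate depletion.

The equation is an approximation, and saturation is an inferred explanation. The starting K rests on sparse, semiquantitative measurements of total protein, so use your own fit.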